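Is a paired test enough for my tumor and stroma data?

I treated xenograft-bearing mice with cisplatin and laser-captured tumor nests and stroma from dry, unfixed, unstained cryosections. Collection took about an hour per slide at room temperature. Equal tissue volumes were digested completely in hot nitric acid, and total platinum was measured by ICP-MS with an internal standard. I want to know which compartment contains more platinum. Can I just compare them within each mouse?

Yes, you can. Microdissected regions become misleading when a drug degrades during handling, or resists extraction, more in one tissue than another. In that case, you need homogenates from the same animals to correct each tissue separately.

You measured total platinum after complete digestion. The element survives an hour on the bench, and digestion releases it however tightly it was bound, so neither loss applies.

Run a paired t-test on log concentrations and report the geometric mean ratio with its confidence interval. Describe it as total platinum, which includes bound and inactive forms.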